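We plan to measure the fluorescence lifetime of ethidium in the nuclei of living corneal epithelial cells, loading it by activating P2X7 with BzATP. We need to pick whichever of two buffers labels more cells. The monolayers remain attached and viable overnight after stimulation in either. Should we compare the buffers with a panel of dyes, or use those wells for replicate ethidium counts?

One would usually worry about counting dying cells, but yours survive stimulation in both buffers. The other question is whether the readout stands in for something harder to achieve, since it would then flatter your success. That happens when ethidium uptake is offered as proof of the P2X7 large pore, because cells may admit it and still exclude the bulkier TO-PRO-3.

Such an error needs a further requirement beyond the thing measured, and you have none. Ethidium is your cargo, so a labelled nucleus is the very outcome you want.

Go with replicate counts. Use the dye concentration and loading time intended for the lifetime work, set thresholds from vehicle wells in each buffer, and choose the buffer that labels the larger fraction of attached cells.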